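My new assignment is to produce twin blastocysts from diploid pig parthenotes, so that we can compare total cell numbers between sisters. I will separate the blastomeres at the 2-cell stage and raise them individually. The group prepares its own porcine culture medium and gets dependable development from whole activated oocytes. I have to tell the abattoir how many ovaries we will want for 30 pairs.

The only rate I have describes whole embryos, and I know of a case where such a rate misleads badly. In B6C3F1 mice, split parthenotes form blastocysts erratically in home-made KSOM(aa), while intact parthenotes and split fertilized embryos do well. The cause is unknown. I cannot say that pig embryos in our medium behave likewise, but I can check.

For the mouse, the starting choice is a commercial single-step human IVF medium. For pigs, that is only a candidate to test. I will take one activation batch and give some pairs our medium and the rest the commercial one, with sisters always in the same medium and whole parthenotes in both. I will score two, one or no blastocysts per pair, rather than survival after separation.

If just the halves fail in both media, I will examine my splitting and single-cell culture first. Otherwise, provided the controls grow, I will keep our medium if its halves do at least as well, and change if they do not. The ovary order will come from my own complete-pair yield, corrected for losses from collection through imaging.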